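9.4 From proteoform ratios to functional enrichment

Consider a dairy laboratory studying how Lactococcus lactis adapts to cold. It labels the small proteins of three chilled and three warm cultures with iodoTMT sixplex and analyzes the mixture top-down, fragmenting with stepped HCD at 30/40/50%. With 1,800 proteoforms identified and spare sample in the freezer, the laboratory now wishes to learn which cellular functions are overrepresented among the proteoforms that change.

The power of an enrichment test depends on how many proteoforms were quantified. That number equals identifications × cysteine-containing fraction × reporter completeness, where completeness is the share of cysteine-containing identifications with all six channels. Moderate collision energies break an intact protein's backbone but liberate few reporters, so completeness here may be near 0.25. If 40% contain cysteine, the 1,800 identifications shrink to about 180 usable measurements. Accurate ratios among these do not reveal how much is missing.

The spare sample should therefore be measured with a pair of scans for each precursor. CID at 25% normalized energy supplies the identity, and HCD at 80% supplies the reporters. Although identifications fall to perhaps 1,260, completeness rises toward 0.6, predicting about 300 measurements. Because these factors have a narrow experimental basis, the analyst should count completeness in a short preliminary run.

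The enrichment background must then consist only of cysteine-containing proteoforms with six reporters. Using every identification would treat unmeasured proteoforms as unchanged, and could make a function appear cold-responsive merely because its members are easy to quantify.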